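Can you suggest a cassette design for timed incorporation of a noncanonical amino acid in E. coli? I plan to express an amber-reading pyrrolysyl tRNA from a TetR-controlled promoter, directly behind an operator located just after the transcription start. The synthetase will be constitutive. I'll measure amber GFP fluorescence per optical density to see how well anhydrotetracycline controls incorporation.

Your operator will be transcribed onto the tRNA's 5′ end. For supP under the LldR promoter, that arrangement can eliminate activity despite RNase P, and a hammerhead ribozyme restores it. Your pairing may differ, but neither a direct join nor an added natural leader can be assumed to work. Keep the operator and follow it with a hammerhead that cleaves immediately before the tRNA, its 5′ arm pairing with the tRNA's first bases. Supply the amino acid, and test that cassette with and without inducer against constitutive-tRNA and no-tRNA controls.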